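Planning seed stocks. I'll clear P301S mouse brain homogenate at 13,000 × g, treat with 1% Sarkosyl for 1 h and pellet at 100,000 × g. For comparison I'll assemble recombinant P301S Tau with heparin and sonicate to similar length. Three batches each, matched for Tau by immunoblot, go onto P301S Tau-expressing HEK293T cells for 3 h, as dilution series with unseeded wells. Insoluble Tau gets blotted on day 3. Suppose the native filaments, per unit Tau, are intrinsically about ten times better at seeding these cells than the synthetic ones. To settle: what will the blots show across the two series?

A Sarkosyl pellet contains more than Tau, so co-pelleting lipids, nucleic acids or proteins could assist seeding. To distort the comparison, they would have to change potency severalfold. Clearing and detergent extraction remove much of this material, the remainder is diluted along with the seeds, and it cannot itself template Tau. A modest contribution is possible, but the tenfold advantage is intrinsic by assumption and needs no such help. Adding a non-transgenic brain pellet to synthetic seeds would test for it.

Leftover input seed could also appear as insoluble Tau on day 3. Only a small share normally stays with washed cells, while successful seeding recruits abundant cellular Tau, so this should matter mainly at the highest synthetic doses. Saturation at those upper doses could also narrow the apparent difference.

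The blots should show insoluble Tau increasing with dose in both series, with little or none in unseeded wells. The native series should be shifted about tenfold towards lower input, so that a native lane resembles a synthetic lane given ten times as much Tau, and native bands persist at dilutions where synthetic ones have faded. Potency is best read from that horizontal shift, since bands at equal doses need not differ tenfold.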